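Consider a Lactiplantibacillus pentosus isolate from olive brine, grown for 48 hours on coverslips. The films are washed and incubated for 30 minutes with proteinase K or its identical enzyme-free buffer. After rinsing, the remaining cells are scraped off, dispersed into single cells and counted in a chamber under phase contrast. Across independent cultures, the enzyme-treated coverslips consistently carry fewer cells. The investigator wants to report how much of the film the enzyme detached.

The interpretation of a digestion assay depends on its readout. With crystal violet, protease or periodate can raise the signal from an established biofilm, possibly because loosened but adherent material takes up more dye. In such assays, DNase may be the only reagent to lower staining, even for two-day-old lactic acid bacteria in salty spent medium.

Here the cells are counted directly. Dye uptake plays no part in the measurement, so the ordinary calculation applies.

Convert each chamber count to cells per square centimeter, using the dilution, suspension volume and coverslip area. For each culture, calculate:

Percent detached = 100 × (1 − treated count/control count).

Report the mean and its confidence interval across independent cultures, and compare treatments with a paired test on the log counts. The matched buffer accounts for cells lost through soaking and rinsing, and the short incubation leaves little opportunity for growth.

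The lower counts can be read as detachment by proteinase K. They support the conclusion that protein helps keep this isolate attached under the conditions tested.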